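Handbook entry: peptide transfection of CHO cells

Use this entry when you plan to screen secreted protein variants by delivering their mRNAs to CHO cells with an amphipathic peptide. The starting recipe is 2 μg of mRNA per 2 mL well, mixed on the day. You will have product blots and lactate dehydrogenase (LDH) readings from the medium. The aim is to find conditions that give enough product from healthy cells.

1. Check LDH against untreated (0%) and Triton-lysed (100%) wells, because fresh peptide particles can injure membranes despite good expression.
2. At 20% or above, first try fresh 1 μg and measure again, since this requires no waiting.
3. If yield is inadequate, refrigerate mixed particles for 30 days. This leaves some peptide particles gentle and still active, but is unproven in CHO cells.
4. Compare aged 2 μg with both fresh doses on one plate, so that conditions match.
5. Adopt aging only if two batches are nontoxic and outproduce fresh 1 μg. Otherwise, use the lower fresh dose that passes.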